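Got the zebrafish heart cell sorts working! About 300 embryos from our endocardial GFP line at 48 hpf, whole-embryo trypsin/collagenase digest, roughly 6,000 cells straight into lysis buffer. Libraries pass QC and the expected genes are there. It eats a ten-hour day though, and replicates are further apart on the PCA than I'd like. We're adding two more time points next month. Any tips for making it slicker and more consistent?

I'd isolate the hearts before dissociating. Nearly everything you now digest and sort is unwanted tissue, so this should shorten both steps, reduce handling stress and remove any GFP-positive vessel cells from outside the heart.

1. Pass anesthetized embryos repeatedly through a 19-gauge needle in cold L-15 with 10% serum, starting with about 30 strokes. Filter through 100 micron mesh, catch the hearts on 40 micron mesh and pick them under fluorescence. Coat the plastic with BSA, as hearts stick.
2. Rinse out the serum and digest for about 10 to 15 minutes. Once you find the shortest time that gives single cells, keep it and the enzyme lot fixed.
3. Sort with a 100 micron nozzle, a viability dye and saved gates. Collect equal numbers per sample. Yield may drop, but 1,000 to 2,000 cells is plenty for a low-input kit.
4. Collect eggs within a 30-minute window, raise them at a fixed density at 28.5°C and confirm stage by morphology.
5. Freeze lysates at -80°C and prepare the libraries together. Aim for four replicates from independent clutches, staggering crosses so that each sort day includes every stage.

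Before changing anything, look at the genes driving your PCA. High fos, jun and heat shock genes suggest digestion stress, globins or muscle genes suggest contamination, and separation by library complexity suggests low or uneven input. Bear in mind that a PCA of one condition always spreads the replicates out, so check their correlations too.

Do one practice run at each new age, since hearts are harder to recover before about 36 hpf and older larvae need the shearing adjusted. If recovery is poor, use the whole-embryo digest throughout, or cut away trunks and tails first to reduce the load. Whichever method you adopt, collect fresh 48 hpf samples alongside the new stages, or the protocol change will look like a developmental effect.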